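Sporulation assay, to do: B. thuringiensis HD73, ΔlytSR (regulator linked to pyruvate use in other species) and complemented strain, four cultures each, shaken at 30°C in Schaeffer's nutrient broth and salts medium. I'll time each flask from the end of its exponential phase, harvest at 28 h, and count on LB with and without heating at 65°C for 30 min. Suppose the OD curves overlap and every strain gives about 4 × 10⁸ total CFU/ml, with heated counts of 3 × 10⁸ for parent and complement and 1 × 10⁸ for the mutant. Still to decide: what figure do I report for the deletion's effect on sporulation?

Report a threefold reduction in sporulation efficiency, from 75% in the parent to 25% in ΔlytSR, restored to 75% by complementation, in Schaeffer's medium at 28 h. Each figure is heat-resistant CFU divided by total CFU. I'll calculate it per flask and give the mean and spread of the four cultures.

Could altered pyruvate use simply make the mutant grow poorly in this medium? That would appear as slower growth or a lower yield, but the OD curves overlap and total counts match. Timing each flask from the end of exponential phase also gives each the same time to sporulate. The difference is in forming heat-resistant spores, and the complement ties it to lytSR.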